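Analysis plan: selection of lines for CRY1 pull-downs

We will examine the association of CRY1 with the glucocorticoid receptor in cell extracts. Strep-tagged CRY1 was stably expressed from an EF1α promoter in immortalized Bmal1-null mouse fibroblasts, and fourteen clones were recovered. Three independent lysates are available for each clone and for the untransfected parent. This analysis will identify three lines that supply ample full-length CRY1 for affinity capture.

Ranking by abundance can mislead when a constitutively expressed repressor acts on an intact feedback loop. In such cells, CRY1 inhibits CLOCK-BMAL1, lowering endogenous CRY1 and its protective PER partners, so a working clone may contain less total CRY1 than its parent. Our host lacks BMAL1. The transcription that the transgene would shut down is already absent from parent and clones alike, and we will therefore use a conventional abundance screen.

1. We will verify a product of the expected size by blotting for the Strep tag.
2. Equal amounts of lysate will be probed with anti-CRY1, using exposures within the linear range.
3. Tagged and endogenous signals will be summed and divided by the lane's total protein stain.
4. Fold increase will be calculated as the normalized clone signal divided by the normalized parental signal on the same membrane.
5. Clones that consistently exceed the parental range will be ranked by mean fold increase, and the top three will be expanded.

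Clones without an increase will be set aside, as they offer too little material for capture.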